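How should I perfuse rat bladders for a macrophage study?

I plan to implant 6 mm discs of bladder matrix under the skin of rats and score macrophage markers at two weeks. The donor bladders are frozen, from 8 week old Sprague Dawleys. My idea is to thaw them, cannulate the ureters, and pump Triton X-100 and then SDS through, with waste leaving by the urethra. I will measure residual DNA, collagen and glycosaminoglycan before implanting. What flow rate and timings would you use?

Best answer: A thawed rat bladder that fills with detergent keeps two to three times as much DNA per wet weight as one that drains through a cut apex. On that basis it also ends up with a third to a half less collagen and a half to three quarters less glycosaminoglycan. Your setup would let it fill, and macrophages respond to both cell debris and matrix composition. Discs don't require a closed organ, so do this:

1. Thaw the bladder, cannulate both ureters and cut off the apex.
2. With the pump at 3 ml/min, perfuse 1% Triton X-100 for 6 hours.
3. Switch to deionized water for 1 hour.
4. Perfuse 1% SDS for 2 hours, then wash thoroughly.

Compared with 7 hours of Triton and 1 of SDS, this roughly halves the remaining DNA and clears the nuclear material visible with DAPI, without evident matrix loss. It depends on the cut, though. In a filled bladder, the same change leaves nuclear material behind and halves the glycosaminoglycan.

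Before preparing the implants, put a few filled and a few open bladders through this schedule. Compare DAPI staining, wall thickness, and DNA and collagen per dry weight, because water content can affect the gap. If they match, either shape will do.

Is the cut sure to give you clean enough implants? No. It improves DNA removal and keeps collagen and glycosaminoglycan near native levels, but expect about 40 ng DNA/mg wet weight to remain. That is probably above the customary limit of 50 ng/mg dry weight. If you must meet that limit, try a nuclease step and measure again, since its benefit after this perfusion is unproven.

Plan on removing the apex, and punch your discs from open bladders once your check confirms the advantage.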